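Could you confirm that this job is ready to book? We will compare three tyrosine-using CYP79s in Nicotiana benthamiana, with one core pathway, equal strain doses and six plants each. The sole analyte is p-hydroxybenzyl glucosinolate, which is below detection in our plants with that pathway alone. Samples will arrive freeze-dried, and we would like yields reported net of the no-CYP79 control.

Reply: Netting off a control assumes that whatever the host contributes there, it also contributes in the test samples. If the added activity suppresses that contribution, the correction is too large. This can happen with benzyl glucosinolate in these leaves: a background of about 1 nmol/g can disappear when an active CYP79 is present, and subtracting it then erases real minor production.

However, the error can be no bigger than the background being subtracted, and your analyte has none that we could measure. There is nothing detectable for your enzymes to suppress, so net and unsubtracted yields will be the same. The job is ready to book. We'll list the yields for your three enzymes with that pathway, alongside the control and its detection limit.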